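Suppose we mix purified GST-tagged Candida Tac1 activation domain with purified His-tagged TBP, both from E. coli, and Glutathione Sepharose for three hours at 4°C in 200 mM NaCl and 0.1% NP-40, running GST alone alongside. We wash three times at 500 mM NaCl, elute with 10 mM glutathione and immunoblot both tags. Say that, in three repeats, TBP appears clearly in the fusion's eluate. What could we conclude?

Both proteins were made in E. coli and purified, so no other fungal protein is present to bridge them. We might wonder whether TBP simply clung to the Sepharose, but to mislead us it would have to stay there through three washes at 500 mM NaCl and then come off in 10 mM glutathione. That is unlikely, because glutathione releases GST and its cargo by competition and does little to protein stuck on the matrix. The GST-alone sample also has the same beads, TBP and washes, so any such carryover would show in that lane too. We read the His signal against this control, using the GST blot to confirm that comparable amounts of bait were recovered.

A clear band in three repeats makes chance carryover unlikely, and survival through high salt suggests a reasonably stable complex. With little or no TBP in the GST-alone eluate, we can conclude that the Tac1 activation domain binds TBP directly in vitro.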